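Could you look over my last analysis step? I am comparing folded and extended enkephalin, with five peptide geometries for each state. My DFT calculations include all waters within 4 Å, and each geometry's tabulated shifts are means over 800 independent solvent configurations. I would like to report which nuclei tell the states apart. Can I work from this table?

Your 800 solvent configurations per geometry settle the matter. Explicit waters obscure conformational differences when each of a few snapshots carries one frozen arrangement, and continuum solvent alone is then preferable. Your averaging has already cut that noise nearly thirtyfold, so keep the waters and use your table.

For every nucleus, divide the gap between state means by the pooled standard deviation across geometries, and flag magnitudes above 3.29. Experience with solvent models differs between labs, so confirm that each half of your solvent configurations gives essentially the same list.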